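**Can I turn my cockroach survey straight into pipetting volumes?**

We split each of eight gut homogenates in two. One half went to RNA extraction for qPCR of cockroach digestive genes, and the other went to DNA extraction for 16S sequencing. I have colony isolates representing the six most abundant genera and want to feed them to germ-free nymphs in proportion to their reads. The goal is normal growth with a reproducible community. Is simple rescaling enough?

Copying read proportions is the standard approach, and its weak point appears when those reads come from RNA. Unequal ribosome content can then exaggerate or switch the top genus, yielding a mixture that may support nymphs worse than sterility does.

Your RNA was used only for host genes. The bacterial survey came from DNA, so yes, rescale and carry on.

Take each genus's average abundance over the combined average of all six. Provided the largest result is not far above its range among your homogenates, those are your volume fractions. Otherwise, bring in additional genera. Grow each isolate individually, match viable densities in buffer without nutrients, and combine them. Base the overall dose on plate counts from the colony's usual food.

No survey guarantees a good inoculum, and reports from different groups do not all agree. Run replicate containers beside germ-free and natural-community controls, measure survival and weight, and culture some surviving guts. If the nymphs lag, try less of the leading isolate before changing the membership.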